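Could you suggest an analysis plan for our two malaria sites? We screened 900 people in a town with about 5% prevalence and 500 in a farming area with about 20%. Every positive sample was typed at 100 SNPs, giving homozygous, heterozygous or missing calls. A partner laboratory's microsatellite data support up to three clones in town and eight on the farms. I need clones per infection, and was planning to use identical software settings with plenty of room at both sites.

Use THE REAL McCOIL's categorical method, but standardize the rule for choosing maxCOI and let its value differ. Extra room can affect more than your heavily mixed samples. In town especially, single clones with no heterozygous calls could receive very high estimates.

1. Fit the sites separately, with caps of 3 and 8 and starting values, M0, within them.
2. Check that every locus has 20 called infections. Your town survey provides only about 45 before assay failures.
3. List each sample's missing, heterozygous and homozygous minor-allele fractions. Watch those with many missing or minor-allele calls.
4. Compare observed heterozygosity with the mean of 1 − p^m − (1 − p)^m over called loci, using allele frequency p and estimated clone count m.
5. Repeat with other caps and starts, inspecting individual estimates. Distrust homozygous samples that jump, and raise a cap when samples reaching it have heterozygosity supporting more clones.

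Local caps have support from simulations, but your partner may have missed complex infections, so report how the site comparison changes across runs.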